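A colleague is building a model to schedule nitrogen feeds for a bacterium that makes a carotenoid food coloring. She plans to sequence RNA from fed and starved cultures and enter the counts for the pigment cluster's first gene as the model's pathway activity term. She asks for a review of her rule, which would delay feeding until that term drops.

The feeding rule depends on that gene tracking pigment, which needs checking first. In one *Microcystis* strain short of nitrogen, microcystin per cell declines while some of the cluster's genes read higher, some lower and some not detectably different. If your cluster behaves similarly, the feed could come late or never.

Extract strand-specific counts for each cluster gene across starvation and refeeding, and pair them with pigment per cell. A flat trace describes only its own gene. Build the trigger on measured pigment until a marker demonstrably follows both the pigment and the remaining genes.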